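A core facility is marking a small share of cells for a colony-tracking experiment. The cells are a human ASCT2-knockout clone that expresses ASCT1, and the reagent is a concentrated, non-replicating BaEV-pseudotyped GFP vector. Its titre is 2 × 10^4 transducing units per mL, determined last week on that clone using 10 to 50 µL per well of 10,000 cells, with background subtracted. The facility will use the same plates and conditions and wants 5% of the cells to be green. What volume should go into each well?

Green cells arise from independent, random entry events, so the number of successful events per cell is approximately Poisson distributed. Its mean is r × MOI, where r is the target's efficiency relative to the cells used for titration. The chance of no event is exp(−r × MOI), and the positive fraction is therefore f = 1 − exp(−r × MOI).

When a BaEV stock is titred on cells with ASCT2 and then used on cells with only human ASCT1, r can be a thousandth or less, despite strong fusion through ASCT1. No modest margin covers that, so one must measure entry on the target or change envelope.

Here the titre was determined on the target clone under the same conditions. Any inefficiency is already included, so r = 1 and the ordinary calculation holds.

Rearranging gives MOI = −ln(1 − 0.05) = 0.051. For 10,000 cells, that means about 510 transducing units, or 26 µL. This lies within the volumes tested, so add 26 µL per well without further correction.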